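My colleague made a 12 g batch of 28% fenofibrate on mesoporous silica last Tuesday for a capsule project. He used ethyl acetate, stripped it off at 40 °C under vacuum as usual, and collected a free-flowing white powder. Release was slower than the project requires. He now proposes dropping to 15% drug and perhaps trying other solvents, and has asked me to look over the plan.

He should keep 28% and raise the evaporation temperature first, since that can count for more than changing solvent. His routine settings tend to leave some fenofibrate crystalline and slow its release considerably, probably because the cool solution saturates before the drug is inside the pores.

I recommend remaking the batch with the evaporator vented, boiling at 77 °C until the liquid disappears. Vacuum belongs only at the end, below 10 mbar for half an hour. Simply warming the bath under vacuum would leave the liquid boiling cool. He can then compare both powders by non-sink dissolution.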